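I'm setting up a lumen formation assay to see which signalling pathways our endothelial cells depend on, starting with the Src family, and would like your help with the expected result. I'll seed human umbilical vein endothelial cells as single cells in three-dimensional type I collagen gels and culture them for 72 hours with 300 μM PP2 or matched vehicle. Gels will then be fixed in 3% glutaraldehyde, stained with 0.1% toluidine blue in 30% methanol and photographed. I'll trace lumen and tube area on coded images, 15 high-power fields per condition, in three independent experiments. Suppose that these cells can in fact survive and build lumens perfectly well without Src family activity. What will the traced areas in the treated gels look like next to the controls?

If Src family activity is dispensable, the obvious expectation is that treated and control gels will have similar lumen and tube areas.

That requires PP2 to act selectively, though, and 300 μM is about thirty times the usual 10 μM cellular dose. Even ordinary doses inhibit some other kinases. At yours, broad kinase inhibition and nonspecific effects of this hydrophobic compound are likely, and it may precipitate. Over 72 hours, these can impair survival and morphogenesis regardless of Src. Matched vehicle and coded images cannot separate those effects from Src inhibition.

I would therefore expect much smaller traced areas in the treated gels, probably with many rounded or dying cells, which would falsely suggest Src dependence. Titrate PP2 over roughly 1 to 10 μM, check viability and Src substrate phosphorylation, and include the Src-inactive analogue PP3 at matching doses. Confirm any effect with an unrelated inhibitor or knockdown. Under your assumption, selective inhibition should leave lumens intact, but 300 μM PP2 very probably will not.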